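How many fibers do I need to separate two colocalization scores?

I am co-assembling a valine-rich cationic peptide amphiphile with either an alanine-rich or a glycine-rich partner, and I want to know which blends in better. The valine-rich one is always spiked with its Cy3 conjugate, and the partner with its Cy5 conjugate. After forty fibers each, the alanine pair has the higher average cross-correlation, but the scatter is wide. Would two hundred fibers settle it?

Extra fibers would sharpen your estimate for those particular labeled samples, but they would not tell you whether the labels created the gap. Trading Cy3 and Cy5 between partners can move the average and reshape the scatter, even with only 5 mol% dye placed well away from the β-sheet region.

Spend the microscope time on both pairs with the colors traded. Keep all four distributions apart, because pooling need not cancel the bias. Nobody can tell you the shift beforehand. If it rivals your gap or flips the winner, imaging cannot settle this.

For the ranking itself, use unlabeled material, titrated until its circular dichroism near 220 nm plateaus. At fixed total concentration, compare several mixtures with xθA + (1 − x)θB, the pure signals weighted by mole fraction. Departures beyond replicate error point to mixing, although similar pure signals make a match uninformative.

Then follow hydrogen/deuterium exchange of each monomer by mass spectrometry, in intact pure and equimolar fibers. Partners that blend well develop similar kinetics. Name a winner when both methods agree.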